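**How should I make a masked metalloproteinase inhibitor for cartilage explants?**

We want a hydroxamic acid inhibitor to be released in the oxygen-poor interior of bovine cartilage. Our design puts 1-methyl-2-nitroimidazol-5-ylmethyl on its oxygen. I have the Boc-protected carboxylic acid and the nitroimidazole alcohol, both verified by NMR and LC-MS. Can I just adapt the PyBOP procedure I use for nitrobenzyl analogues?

**Best answer:** Change the order, because the nitroimidazolylmethyl hydroxylamine you would need is unstable, and cold handling may not save it.

Make the protected hydroxamic acid using carbonyldiimidazole, then hydroxylamine hydrochloride. Convert your alcohol to the chloride, a potent alkylator. Deprotonate the hydroxamic acid with sodium hydride in dry DMF (−5 °C, 20 minutes), add the chloride, and stir for 18 hours at room temperature. Expect about 70–85% O-alkylation, but pilot your scaffold with 1.0–1.1 equivalents of each, since precedent is narrow. Keep it small and unheated, as NaH/DMF can run away.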